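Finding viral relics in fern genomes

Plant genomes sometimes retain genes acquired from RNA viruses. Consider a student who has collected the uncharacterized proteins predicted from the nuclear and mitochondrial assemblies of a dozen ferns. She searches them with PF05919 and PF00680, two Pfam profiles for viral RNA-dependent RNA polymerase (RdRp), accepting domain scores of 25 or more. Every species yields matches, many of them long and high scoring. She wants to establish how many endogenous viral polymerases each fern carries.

The usual approach is to tighten the E-value and coverage cutoffs and call the remainder viral. Its flaw is that these profiles have been trained on alignments containing reverse transcriptase (RT) relatives, including maturases and group II intron proteins. A fern's own maturase can therefore be an excellent match. Permissive searches can overcount roughly tenfold, although the error among the strongest hits is not established and must be measured in the data at hand.

The remedy is to make the two families compete. Begin with a phylogeny of each source alignment, and recognize its RdRp and RT groups by members of known function or domain content. Build one profile from each group, search all the fern hits with both, and compute:

Margin = bit score against RdRp − bit score against RT

Only proteins with positive margins go forward. To learn how small a margin is too close to call, process known RTs and RdRps that were left out of the profiles, and set such near ties aside. If an alignment proves free of RTs, it needs no splitting, though the candidates still need comparing with RTs.

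Next, remove proteins that BLAST strongly matches to an RT or that PalmScan finds RT-like. Each remaining protein needs at least two supporting results from among a PalmScan RdRp core, a predicted structure matching an RdRp above 100 bits in Foldseek, a BLASTP match to a known RdRp above 50 bits, an RdRp HMMER domain score above 50, and a branch length below 1.5 to the nearest known RNA virus. These thresholds are approximate, and the tests are not independent. The tree must include RTs, or every candidate will inevitably sit beside a virus.

Finally, tabulate the number left after each filter, and call a survivor endogenous only when fern DNA is shown to flank it.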